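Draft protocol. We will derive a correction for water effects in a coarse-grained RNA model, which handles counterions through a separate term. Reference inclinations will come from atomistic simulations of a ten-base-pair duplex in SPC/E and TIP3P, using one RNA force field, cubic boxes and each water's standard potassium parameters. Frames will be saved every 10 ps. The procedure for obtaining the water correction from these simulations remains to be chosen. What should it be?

Comments. A term meant to represent one cause is to be fitted to references that differ in two. Any such fit absorbs the second cause and carries it into later predictions. Simply subtracting these references would fold a change of potassium model into the water correction, probably making it too large and misplacing an effect that belongs in your counterion term.

The extra inclination in SPC/E arises mainly because its partner K⁺ binds more in the major groove and at phosphates, even at equal concentration. The exact share is poorly established, so determine it as follows.

1. Simulate both waters with both ion sets, matching boxes and ion numbers. Start with replicates of one microsecond each.
2. Average inclination over the six central pairs, and record the replicate spread.
3. Count cations within the first distance minimum, near 3.5 Å, and check whether binding and inclination follow the ion set.
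4. In each water, calculate inclination with SPC/E ions minus inclination with TIP3P ions. Average these two ion effects.
5. Subtract that average from the standard SPC/E minus TIP3P gap, and fit the water correction to the remainder. If the two ion effects differ beyond noise, report an interaction, because one additive correction won't describe both.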